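A cultured rat sensory neuron takes about a day to start an axon. A fragment that displaces the scaffold protein AKAP9 can probe this process, but during long recordings it also kills neurons, inflating the apparent block. Any treatment that disables cells can seem to inhibit whatever they were about to do.

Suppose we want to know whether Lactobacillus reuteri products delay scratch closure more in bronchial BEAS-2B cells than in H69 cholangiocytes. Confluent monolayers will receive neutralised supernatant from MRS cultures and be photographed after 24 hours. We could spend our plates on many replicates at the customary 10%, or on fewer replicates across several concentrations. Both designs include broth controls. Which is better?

The first design assumes that unlike cells withstand the same exposure, although injured cells stop performing whatever is measured. The broth corresponds to the fragment and the open scratch to the missing axon, so damage would be read as an airway-specific block of repair.

Choose several concentrations. Sterile MRS can halve the MTT viability signal of BEAS-2B at about 3% in 24 hours, against roughly 30% for H69. A dose suited to one therefore says little about the other, and a ruined control monolayer corrects nothing. Dilute broth and supernatant twofold from 4% to 0.0625%, measure viability at the scratch assay's density, and compare closure only where broth leaves both lines at least 90% viable.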